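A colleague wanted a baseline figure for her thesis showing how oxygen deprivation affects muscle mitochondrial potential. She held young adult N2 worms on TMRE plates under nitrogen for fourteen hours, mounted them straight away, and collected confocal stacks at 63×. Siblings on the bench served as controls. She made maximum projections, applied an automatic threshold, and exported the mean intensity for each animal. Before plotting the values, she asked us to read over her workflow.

These worms spent fourteen hours nearly without oxygen, long enough for mitochondrial proteins to aggregate even in N2. TMRE stains such aggregates as puncta, which are rare in bench controls. Her projection keeps the brightest pixels, and her threshold then discards dim mitochondria. Both favor the puncta, so depolarized muscle could appear normal or even hyperpolarized.

The essential revision is to take the puncta out of the intensity measurement. She should return to the in-focus slices, subtract a constant background from matched unstained worms, and draw a generous mitochondrial mask. Next she should detect compact spots brighter than the adjoining mitochondrion, tuning against blinded hand annotations and freezing the settings for both groups. After widening the spots by about one optical resolution width and removing them, she can divide each worm's median by the same-day control value. Puncta per field and excluded area fraction deserve their own panel.

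How much this will change her answer is unknown, so she should plot it with and without exclusion. An aggregate reporter strain will show whether she is also removing polarized fragments, and FCCP should collapse the signal she keeps.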